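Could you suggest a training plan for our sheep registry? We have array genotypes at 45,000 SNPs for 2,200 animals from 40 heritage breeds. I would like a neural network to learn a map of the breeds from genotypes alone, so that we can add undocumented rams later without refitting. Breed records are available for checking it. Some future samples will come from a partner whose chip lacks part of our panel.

Train a contrastive encoder, which learns to put two altered copies of one sheep close together. The choice that counts is how you alter them: make random allele flips the main change.

Simply hiding markers looks safer, especially given your partner's chip, but it can leave you with around four times as many misassigned animals. Hiding more does not close the gap. One untested explanation is that the visible calls remain an exact fingerprint, whereas unannounced changes force the network to tolerate differences like those between relatives.

1. Set aside animals from every breed.
2. For each copy in each batch, draw a flip probability and a separate mask probability uniformly between 0 and 0.99. These need not resemble real error rates.
3. Flip each marker with its copy's probability. Turn 0 or 2 into 1, and turn 1 into 0 or 2 with equal chance.
4. Mask afterward, and one-hot encode 0, 1, 2 and missing.
5. Pass the copies through two convolutional and three dense layers, ending in three coordinates normalized to unit length.
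6. Call the copies a and p, and each other sheep n. Subtract (a+p+2n)/4 from all three and divide by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over the other sheep.
7. Draw the sphere with an equal-area projection, and run new rams through the frozen encoder.
8. Try all pairings of flip and mask maxima of 0, 0.5 and 0.99 with several seeds. Assign reserved animals by their three nearest training neighbors, treating gaps of about one percentage point as unresolved.
9. Split the reserved animals into groups, hide a shared 20% of markers within each, and confirm that they do not cluster by missingness.

Support for this comes from one architecture and sharply distinct populations, so step 8 matters particularly for closely related breeds.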